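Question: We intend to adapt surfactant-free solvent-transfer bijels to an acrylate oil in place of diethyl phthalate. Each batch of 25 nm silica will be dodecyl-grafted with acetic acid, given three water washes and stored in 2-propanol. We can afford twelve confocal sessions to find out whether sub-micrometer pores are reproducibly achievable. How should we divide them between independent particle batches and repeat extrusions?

Best answer: Before counting replicates, look for a condition that every batch inherits without anyone choosing it. When a preparation leaves its mark on a surface, and that mark outlasts a change of medium, replication simply repeats the bias.

All your batches will enter the alcohol from water at roughly pH 3. With diethyl phthalate, such particles make domains about ten times coarser than particles taken from mildly alkaline water. The mechanism is unknown, so for an acrylate this is only a suspicion. Still, twelve sessions could agree beautifully and wrongly persuade you that the oil is unsuitable. Matching contact angles would offer little reassurance, because they barely register the difference.

Build in a step that takes the washed silica to pH 7–8 in water, using 0.1 M NaOH and a meter, ahead of two exchanges into 2-propanol. Spend six sessions on a grid of 13% and 17% grafting, each unadjusted, at pH 7 and at pH 8. Measure pores from center to edge, since a fine rim can conceal a coarse core. If your oil behaves similarly, the adjusted portions should be finer. Use the remaining six sessions for three independent batches, extruded twice each, with every batch set to the winning coverage and aqueous pH.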